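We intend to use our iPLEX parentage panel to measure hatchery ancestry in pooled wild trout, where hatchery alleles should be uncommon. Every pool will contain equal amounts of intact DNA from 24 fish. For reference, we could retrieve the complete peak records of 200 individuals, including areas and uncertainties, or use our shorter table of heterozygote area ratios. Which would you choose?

Degraded field samples would be most people's concern, but your DNA is intact. The harder matter is distinguishing a little from none. If a detector returns something for nothing, a trace appears everywhere, and a half-and-half standard won't reveal it.

In iPLEX, an absent allele often gets a small area, probably from the noisy baseline. Where that is the hatchery allele, an untouched river could appear interbred.

Retrieve the complete records. In individuals and pools, deduct each uncertainty from its peak area before calculating the allelic proportion, dropping totals below about 3 and zeroing negatives. Plot the individuals to see whether homozygotes draw together, as they can markedly, while heterozygotes hardly shift. Next, read pools off straight lines joining the three genotype means at frequencies 0, 0.5 and 1, clamped at either end. Homozygotes can remain far from the extremes, which your shorter table cannot correct. Because the deduction might also erase weak real peaks, test a pool with a known small hatchery share before declaring any river free of it.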